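Within tens of seconds of darkness, the light sensor in LOVTRAP switches back. It should then catch the protein that it released from mitochondria under blue light. Yet the protein can linger in the cytoplasm, probably in part because the sensor's anchor forms clumps, so sensor timing exaggerates recovery.

In Pseudomonas bacteria, adding an intact parB gene alongside a mutant copy can bring the protein back to seemingly normal abundance. For unexplained reasons, chromosome segregation stays faulty. What these cases share is an error of inference: meeting one requirement is taken to mean meeting them all.

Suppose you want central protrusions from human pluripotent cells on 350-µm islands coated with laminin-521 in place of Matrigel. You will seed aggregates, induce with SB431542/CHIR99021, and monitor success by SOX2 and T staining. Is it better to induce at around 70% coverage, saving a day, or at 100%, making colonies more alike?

Here again, the thing monitored is only part of the thing wanted.

| System | Reassuring sign | Still required |
|---|---|---|
| LOVTRAP | Sensor resets | Protein recapture |
| Pseudomonas | ParB is present | Chromosome segregation |
| Colonies | SOX2 center, T edge | Localized upward growth |

Staining could therefore declare a tie, and you would choose uniformity at the possible cost of most of your protrusions.

Choose 70%. On Matrigel, islands protrude when induced at least half covered but unfilled, whereas confluent ones mostly form domes with the same fate pattern. The parallels can't supply this remedy, because theirs involve rebuilding a construct, and yours is a matter of timing. Whether laminin behaves alike needs checking, so include 50%, 90% and confluent wells. Give all of them 10 µM SB431542 and 3 µM CHIR99021 daily for three days, then compare protrusion frequency and height in confocal side views.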